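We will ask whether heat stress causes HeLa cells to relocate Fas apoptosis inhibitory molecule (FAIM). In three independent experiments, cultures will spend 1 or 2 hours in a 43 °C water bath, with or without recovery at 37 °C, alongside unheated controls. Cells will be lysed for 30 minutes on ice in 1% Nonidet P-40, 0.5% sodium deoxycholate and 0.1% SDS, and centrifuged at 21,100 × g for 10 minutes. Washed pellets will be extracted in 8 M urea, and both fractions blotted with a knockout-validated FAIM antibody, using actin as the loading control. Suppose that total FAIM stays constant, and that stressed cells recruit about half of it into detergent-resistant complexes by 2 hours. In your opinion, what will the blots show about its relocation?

The obvious reading is that FAIM will move from the soluble fraction into the pellet. Unheated cells should show most of it in the supernatant. After 2 hours at 43 °C, that band should fall to roughly half, with a matching gain in the urea extract once the loaded proportions are accounted for. The 1-hour samples will probably be intermediate, and recovery will show whether the shift persists or reverses.

Could heat simply denature FAIM and bring it down with other damaged proteins? Some proteins do aggregate at 43 °C, and a pellet cannot distinguish that from regulated binding. This would matter for a claim about how FAIM gets there or whether it protects the cell. Here, however, recruitment is the premise, and the measurement is of where the protein ends up. Any precipitation would occur in the living cells and push in the same direction, while the unheated controls account for material pelleted during lysis.

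The obvious reading holds. The blots will show about half of FAIM relocating to the detergent-insoluble fraction by 2 hours, with the total unchanged.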